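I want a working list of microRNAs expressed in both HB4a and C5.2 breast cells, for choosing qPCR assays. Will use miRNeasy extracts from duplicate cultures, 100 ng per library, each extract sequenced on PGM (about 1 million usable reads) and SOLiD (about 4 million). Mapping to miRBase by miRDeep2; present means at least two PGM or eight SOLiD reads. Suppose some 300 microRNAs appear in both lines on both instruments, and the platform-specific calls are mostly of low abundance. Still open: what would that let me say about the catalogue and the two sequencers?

The cutoffs are matched for depth, since two reads in 1 million and eight in 4 million both equal 2 reads per million. Neither instrument is being held to a stricter abundance threshold, although the PGM estimate is noisier.

Do the platform-specific calls suggest that one sequencer is unreliable? Counting noise alone predicts many of them. A microRNA sitting at 2 per million has roughly a 60% chance of passing in a PGM library and a 55% chance in a SOLiD library, so it will pass on only one about half the time. At 10 per million, it should almost always pass on both. Disagreement concentrated at low abundance is therefore what two functioning platforms should produce. Sequence preferences in library preparation may push additional borderline species across the cutoff, but that does little to undermine those found by both.

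Two reads alone would be thin evidence, but each microRNA on the shared list has also passed on a second instrument and in both lines. Any doubtful entries will lie mainly near the cutoff, and the qPCR itself will test those I choose. Because the instruments received the same extracts, their agreement confirms detection in those extracts, while the duplicate cultures show whether it repeats biologically.

I can treat the roughly 300 microRNAs as a sound working catalogue of those expressed in both HB4a and C5.2. For assays, I will favour ones found in both duplicate cultures with at least a few tens of reads per million, matching each assay to the mature arm detected. Platform-specific calls can go on a reserve list, since a missed call does not establish absence. The two sequencers agree well on detection apart from rare species near the limit, and either would serve for finding the well-expressed candidates I need.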